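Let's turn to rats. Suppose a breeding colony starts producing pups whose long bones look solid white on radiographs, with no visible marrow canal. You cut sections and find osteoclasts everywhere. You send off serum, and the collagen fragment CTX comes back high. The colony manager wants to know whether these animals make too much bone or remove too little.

Grow their osteoclasts on bone slices and measure resorption per cell against littermates, and do that for every such strain. Because bone has replaced the marrow, start from spleen in both groups, checking first that your culture conditions suit rats. Why go to this trouble? In mice, CTX can run at two or three times normal while osteoclasts scarcely dig, probably because there are so many of them. Nor can you trust dividing by the osteoclast marker TRAcP 5b, since whatever stops the digging may also stop that enzyme's secretion.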